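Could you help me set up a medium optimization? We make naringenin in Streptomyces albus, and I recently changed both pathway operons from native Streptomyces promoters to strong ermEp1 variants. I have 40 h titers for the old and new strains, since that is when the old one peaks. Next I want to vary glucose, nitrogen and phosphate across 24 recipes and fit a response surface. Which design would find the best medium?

Most people would run a central composite design with the 40 h titer as the response. Here that could simply find the medium in which production starts soonest. Such promoters can postpone onset by roughly half a day and sustain production days beyond the parent's peak.

That pattern is not established for your pathway, so check it first. Follow both strains in triplicate at 12 h intervals to at least 96 h, adding 18 and 30 h. Measure naringenin and dry biomass until the titer plateaus.

Alongside, assay each promoter with a reporter, subtracting the promoterless signal and dividing by dry biomass. Note separately when it turns on, how high it rises and how it compares with its partner, then confirm by RNA. Before committing to this strain, try single replacements and a strong promoter paired with one of about native strength. Two strong promoters may yield less.

Then run your design, sampling each recipe before, at and after the new plateau time, because the medium can shift it. Fit the surface to peak titer, with time to peak as a second response.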